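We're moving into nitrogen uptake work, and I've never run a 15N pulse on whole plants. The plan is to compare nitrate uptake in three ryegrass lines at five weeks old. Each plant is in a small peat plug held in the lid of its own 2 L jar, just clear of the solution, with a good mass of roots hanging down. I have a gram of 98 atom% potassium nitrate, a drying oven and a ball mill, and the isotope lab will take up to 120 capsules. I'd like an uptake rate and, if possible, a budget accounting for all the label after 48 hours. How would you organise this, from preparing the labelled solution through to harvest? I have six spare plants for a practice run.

I'd use separate plants for a short uptake pulse and the 48 hour budget.

1. Allow five plants per line per harvest, plus three unlabelled per line. Roots and shoots take 78 capsules, and budget plugs another 15.
2. Replace your usual nitrate with about 10 atom% label at the same concentration. Thirty jars at 2 mM need about 1.2 g of your salt, so use 5 atom% throughout at that concentration, needing about 0.6 g. Confirm the enrichment with the isotope lab.
3. Use the spares to rehearse and measure nitrate depletion. Keep plugs clear of solution and spray, since peat can soak up label. Roots clinging together may also wick it across a 1 to 2 cm gap, so check the spares in place for bundles and wet plugs. If you find them, widen the gap in all jars.
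4. Label for one hour or 48 hours with gentle aeration, staggering starts and interleaving lines. Include plant-free jars.
5. Rinse roots for one minute in 0.1 mM calcium sulfate. Separate shoots, hanging roots and plugs, keeping embedded roots with the plug. Leave plugs unrinsed to retain any wicked label, and count their 15N as a separate pool, since it may not all be uptake.
6. Record solution volumes and freeze initial, final and rinse samples. Ask whether their isotope analysis counts towards your allowance.
7. Dry at 60 °C, weigh and mill, starting with unlabelled material. Capsules usually take 2 to 4 mg.

Calculate the rate from whole-plant excess 15N, divided by the solution's excess 15N fraction, root dry mass and time. For the budget, sum excess 15N across all pools and report any shortfall.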